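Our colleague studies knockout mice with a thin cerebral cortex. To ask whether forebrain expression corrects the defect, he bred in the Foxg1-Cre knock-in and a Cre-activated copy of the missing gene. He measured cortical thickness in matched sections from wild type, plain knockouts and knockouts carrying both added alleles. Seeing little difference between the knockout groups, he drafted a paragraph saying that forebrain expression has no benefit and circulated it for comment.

The draft needs one more group before it can make that claim. This Cre allele replaces a copy of Foxg1, which the forebrain needs for growth, so it is a second mutation. If it thins the knockout cortex further and the transgene restores the lost thickness, the two effects could cancel. Whether that happens on his background has to be measured.

He should breed knockouts carrying one Foxg1-Cre allele without the rescue transgene (D), preferably as littermates of the rescue animals (R). Rescue is then the difference in mean thickness, R − D, with its confidence interval. Dividing by W − D, where W is the wild-type mean, gives the fraction recovered. Partial recovery could reflect correction of the Cre allele's contribution alone.

Comparing D with plain knockouts will show how much the driver matters, and agreement within a narrow interval would justify his first baseline. Transgene-only knockouts would test for leak, and an independent forebrain driver would strengthen any positive finding.

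For now, the paragraph should state that normal thickness was not restored.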